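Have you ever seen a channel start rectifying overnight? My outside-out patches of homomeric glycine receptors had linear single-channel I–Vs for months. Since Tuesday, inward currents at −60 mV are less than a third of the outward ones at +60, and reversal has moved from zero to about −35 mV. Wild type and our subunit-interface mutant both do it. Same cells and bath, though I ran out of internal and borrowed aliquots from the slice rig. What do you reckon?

It's almost certainly the borrowed internal. Slice rigs usually use a gluconate or methanesulfonate solution with little chloride. Inward current through glycine receptors is chloride leaving the pipette side, so lowering internal chloride shrinks it and moves reversal negative, in wild type and mutant alike.

With about 145 mM chloride outside, reversal at −35 mV implies roughly 35 mM inside, or nearer 20 mM if you have an uncorrected junction potential of 10 to 15 mV. Your driving forces are now 25 mV inward and 95 mV outward, which alone predicts a current ratio of about a quarter.

Here's what I'd do:

1. Ask for the recipe, add up all the chloride and calculate the Nernst potential, allowing for the junction potential. That may settle it in five minutes.

2. Remake your usual internal. A typical recipe is 140 mM CsCl, 2 mM MgCl₂, 10 mM EGTA and 10 mM HEPES, at pH 7.3 with CsOH and about 290 to 300 mOsm, but match your old one for comparability.

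3. Patch a few cells with each solution on the same day, stepping from −80 to +80 mV. Yours should restore a linear I–V that reverses near zero.

4. If the shift survives fresh internal, check the pipette offset after breaking the patch. More than a few millivolts of drift calls for rechloriding the wire and checking the reference and agar bridge. If the offset is fine, remake the bath and glycine solutions.

Keep the recordings since Tuesday out of your main dataset, including the kinetics, because intracellular chloride also affects glycine receptor gating. If you need to borrow again, ask whether they have a high-chloride internal for recording IPSCs, ideally without QX-314.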